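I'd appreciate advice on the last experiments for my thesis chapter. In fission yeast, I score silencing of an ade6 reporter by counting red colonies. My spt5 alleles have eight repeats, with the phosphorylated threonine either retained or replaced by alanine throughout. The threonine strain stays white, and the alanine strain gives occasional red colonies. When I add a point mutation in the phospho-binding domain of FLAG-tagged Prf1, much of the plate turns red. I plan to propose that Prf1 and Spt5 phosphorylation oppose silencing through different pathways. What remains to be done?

The essential experiment is to repeat that double mutant with all eighteen Spt5 repeats. Your present strain has three lesions: the alanines, the Prf1 mutation and ten missing repeats. Shortening can turn an epistatic relationship into synergy large enough to take silencing from a small minority of colonies to most of them. Your white control cannot exclude this, and neither would finding that the alanine mutant alone behaves alike at both lengths.

First, order an eighteen-repeat array with every phosphosite substituted, integrate it at spt5, and verify its length. Leave the pathway claim out until it is tested.

Second, cross to obtain all eight combinations of eight or eighteen repeats, threonine or alanine, and normal or mutant Prf1. Watch the eight-repeat threonine strain carrying mutant Prf1, which reveals whether truncation is sufficient for the interaction.

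Third, count red colonies from independent isolates and analyze each length separately. If background is negligible and the singles give frequencies a and b, expect a + b − ab under independence and roughly max(a, b) under epistasis. Give intervals across isolates, since rare red colonies may not separate these predictions.

Fourth, let eighteen repeats determine your model. Epistasis there supports a shared pathway, consistent with Prf1 binding phosphorylated Spt5. If only the eight-repeat double is synergistic, length buffers the combined defect. If both are, different pathways become more plausible, though two partial-function alleles in one pathway could do the same.

Fifth, put the arrays into cells lacking RNA interference and assay pericentric silencing. This sensitized background can uncover effects of shortening that your reporter misses. A complete array deletion need not mimic a short array.

Finally, score cell separation as a second phenotype, including FLAG-tagged wild-type Prf1 with every array, because a tag alone can mimic the double-mutant defect.

Evidence for this reversal is limited to this protein pair, with little replication and no settled mechanism. Your crosses will establish whether it holds for eight repeats.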